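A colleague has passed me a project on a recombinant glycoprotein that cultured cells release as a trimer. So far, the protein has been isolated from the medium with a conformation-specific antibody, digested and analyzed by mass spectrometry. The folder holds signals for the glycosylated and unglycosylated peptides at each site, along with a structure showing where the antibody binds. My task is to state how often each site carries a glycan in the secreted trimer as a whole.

Most people would start by opening the structure, setting aside the sites near the antibody's footprint and trusting the others. I was about to. But that only deals with local interference. An antibody that prefers one conformation collects a subpopulation, whose glycans may be unusual at any position. Occupancy far from the footprint can be inflated by some 20 percentage points or more. Neither tight replicates nor a stabilized construct would exclude that.

Since my target is the whole secreted trimer pool, the essential change is to the purification. Here is my plan.

1. I will make a tagged construct and produce it independently at least twice.
2. From every harvest, I will purify one share by the tag and one by the antibody, so that both begin with the same material.
3. I will separate the tag eluate by size exclusion to remove monomers and dimers, then examine the trimer on a native gel. That verifies assembly size only, and leaves folding open.
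4. Using one analytical procedure throughout, I will calculate G / (G + U) per site, where G and U are the glycosylated and unglycosylated peptide signals.
5. I will judge each gap between routes against that site's spread between productions. Most sites may well match, which makes a protein-wide mean falsely reassuring.
6. I will give the tag-derived result as my answer and name the purification beside every number.

For a cross-check, I can recover trimers the antibody failed to bind. With a captured fraction f, I expect total occupancy to be f × bound + (1 − f) × unbound.

Little is known about how widely this bias occurs, so my own paired samples must establish its size and direction here. If new material is out of reach, I'll leave the existing values unadjusted, attribute them to the antibody-bound fraction, and warn that empty sites could be considerably more common overall.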